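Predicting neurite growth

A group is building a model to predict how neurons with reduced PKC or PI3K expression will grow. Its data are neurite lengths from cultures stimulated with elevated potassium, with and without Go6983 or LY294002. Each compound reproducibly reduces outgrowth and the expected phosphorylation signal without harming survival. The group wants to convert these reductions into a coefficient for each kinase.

Start with what a treated well measures. In a simple illustrative model with independent effects, the fraction of growth remaining is R = K × C, where K is the fraction left by kinase inhibition and C is the fraction left by other drug actions.

The prediction needs K, but equating it with R assumes C = 1. Both compounds reportedly affect L-type calcium channels, so both could lower R even with K = 1. Replication only sharpens R, viability excludes death, and phosphorylation shows kinase inhibition without showing its effect on growth.

To separate the factors, first change C while preserving K. Use an unrelated inhibitor of each kinase, titrated to equal, sustained suppression. Matching reductions support a kinase effect, whereas normal growth implies K is near 1.

Then probe C by titrating nifedipine and diltiazem separately. Their own off-targets make this provisional, so check channel knockdown and calcium entry under the original drugs. Test activators alone too, although sufficiency does not determine K.

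Fit a kinase coefficient only where independent perturbations agree. Otherwise, model drug sensitivity alone.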